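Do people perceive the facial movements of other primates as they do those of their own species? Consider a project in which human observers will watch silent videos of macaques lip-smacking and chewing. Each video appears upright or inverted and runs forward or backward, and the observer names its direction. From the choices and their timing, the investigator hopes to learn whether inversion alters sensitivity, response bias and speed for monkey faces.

Trial arrangement belongs in the design of such a project. For human talking faces, randomly mixing orientations yields a "forward" bias and slightly faster responses for upright faces. With orientations in separate blocks, these differences are not evident, although the upright sensitivity advantage remains. Mixing has not been proved to be the cause, and whether monkey faces give the same pattern is an open question. A single shuffled sequence would leave any bias or speed gap ambiguous.

To check, divide one pool of observers between mixed and blocked presentation. Counterbalance block order, show both playback directions equally often within blocks, and hold videos, trial totals and exclusion rules constant.

For every observer and orientation, let H be the share of forward videos judged forward and F the share of backward videos judged forward. Applying the inverse cumulative normal z gives sensitivity, d′ = z(H) − z(F), and criterion, c = −[z(H) + z(F)]/2. Then test whether presentation interacts with orientation for d′, c and log reaction time.

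Treat a gap that is reliably smaller with blocks as design-dependent, and one that endures as more than mixing alone explains.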